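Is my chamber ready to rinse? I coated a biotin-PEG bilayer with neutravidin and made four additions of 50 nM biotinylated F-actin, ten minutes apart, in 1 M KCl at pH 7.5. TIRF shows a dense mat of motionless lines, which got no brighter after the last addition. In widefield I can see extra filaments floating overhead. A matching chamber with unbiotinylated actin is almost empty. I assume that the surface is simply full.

Yes, treat it as full and go ahead with the rinse.

Floating filaments are a warning when the membrane beneath them is still sparsely covered. That happens with avidin at high salt, which removes the electrostatic attraction that brings actin to the binding pockets. It also happens with native streptavidin at low salt, where the two negatively charged proteins repel each other.

You used neutravidin, which is closer to neutral and captures filaments at both 50 mM and 1 M KCl. There is therefore no reason to alter your loading buffer. A dense mat that has stopped growing, with spare filaments above it, is just what saturation looks like. Your nearly empty control separately supports attachment through biotin.

Wash gently with five to ten chamber volumes of the 1 M buffer, keeping air away from the bilayer. Look again in widefield to see that the free filaments have gone. Then exchange into your imaging buffer, confirm in TIRF that the mat stays put, and start your experiment.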